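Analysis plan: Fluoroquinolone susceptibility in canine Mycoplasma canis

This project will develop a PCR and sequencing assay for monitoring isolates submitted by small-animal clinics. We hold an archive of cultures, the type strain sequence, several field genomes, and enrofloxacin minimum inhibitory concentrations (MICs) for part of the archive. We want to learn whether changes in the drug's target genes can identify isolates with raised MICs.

Before ordering any primers, we will inventory every ParC homolog in the field genomes. The reason comes from the cattle species M. bovirhinis, in which a divergent homolog, parC′, often sits alongside parC and carries the only Ser80 substitution. Type-strain primers then return convincing wild-type sequence from an isolate with low susceptibility. That link rests on association alone, and we do not assume that M. canis has such a gene.

The search will use tblastn with a ParC query and genetic code 4. We will retain divergent hits, since the two bovine-isolate proteins share only about three quarters of their residues, and distinguish them from GyrA. Agreement among our few genomes will not close the question. We will also sequence genomes from isolates with high MICs but wild-type or unamplifiable parC.

We will design one primer pair for gyrA and one for each homolog found. Products of 450–550 bp will span GyrA positions 70–90 or ParC positions 67–87, following Escherichia coli numbering. Primer 3′ ends will sit on flanking bases that separate the homologs, and sequencing from an isolate with multiple copies will establish specificity.

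Every reaction will be run on every isolate, using cloned, species-confirmed cultures so that mutations from different organisms are not combined. A single absent homolog will be accepted only with working controls. An isolate yielding no ParC homolog will be recorded as invalid.

Our candidate rule is that a GyrA change at position 83 plus a position 80 change in any ParC homolog predicts low susceptibility. A higher-susceptibility prediction will require wild-type sequence in all ParC homologs, and other combinations will go to MIC testing.

Since this rule may not transfer between species, we will test it against MICs before use, including predicted susceptible isolates and any altered only in an extra copy. Unexplained high values will reopen the homolog search. Reports will describe expected MIC groups without predicting treatment outcome.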